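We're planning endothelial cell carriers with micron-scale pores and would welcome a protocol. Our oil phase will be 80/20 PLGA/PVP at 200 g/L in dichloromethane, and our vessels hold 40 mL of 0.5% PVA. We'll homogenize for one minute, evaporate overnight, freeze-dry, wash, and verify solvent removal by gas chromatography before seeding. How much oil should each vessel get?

Solvent toxicity would be most people's first concern, but you're already checking for residues before any cells go on.

The subtler issue is a ratio that sets how forcefully a process runs. Turning such a ratio to its extreme can reduce the very output you want. In bacterial mating, piling on donors to deliver more editing plasmid can give fewer edited cells, because recipients die from repeated encounters.

Your version is a great surplus of water over oil, chosen to lock PVP in quickly. Only the pattern carries over: here, abrupt hardening probably denies PVP domains time to coarsen. You would get finely pitted carriers, which tend to hold fewer cells than those with large pores.

So don't stay below dichloromethane's solubility of roughly 1–1.5%. This formulation gives submicron pores at 1% oil to water and micron-scale ones at 2–2.5%, which for you means 0.8–1.0 mL. Begin with 0.8 mL and measure it carefully, since by 1.2 mL, or 3%, pores are small or gone. If SEM disappoints, compare 0.6, 0.8, 1.0 and 1.2 mL before altering anything else.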